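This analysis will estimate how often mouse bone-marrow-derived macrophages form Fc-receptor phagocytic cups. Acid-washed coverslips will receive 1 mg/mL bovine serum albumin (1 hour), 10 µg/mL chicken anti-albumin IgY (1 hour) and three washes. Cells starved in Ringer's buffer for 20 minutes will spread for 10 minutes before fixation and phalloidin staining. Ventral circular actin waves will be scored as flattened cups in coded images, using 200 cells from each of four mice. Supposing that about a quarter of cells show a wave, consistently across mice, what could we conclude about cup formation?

Reading a wave as a flattened cup requires that Fc receptors triggered it. Macrophages can also form ventral waves simply while attaching and spreading, so the coating must supply a real Fc signal. Here it does not, because chicken IgY is not recognized by mouse Fcγ receptors. Albumin-only coverslips would probably give a similar count, and consistency across mice would show only that this background is reproducible. We should substitute rabbit anti-albumin IgG, measure the increase over albumin alone, and confirm that Fc-receptor blockade reduces it. As designed, the result would mean that about a quarter of spreading cells make waves, and it would give no estimate of Fc-receptor cup formation.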